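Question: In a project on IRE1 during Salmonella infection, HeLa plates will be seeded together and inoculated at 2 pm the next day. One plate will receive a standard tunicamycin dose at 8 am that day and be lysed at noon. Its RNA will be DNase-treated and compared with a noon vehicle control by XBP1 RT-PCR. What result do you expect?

Model answer: Genomic DNA could mimic unspliced transcript, but the DNase deals with that. More interestingly, the signal needs something besides the enzyme under test, so it could miss activity if that were lacking. Active AirID, a biotin-tagging enzyme, fails a self-tagging test when unfused, possibly for want of accessible sites.

Infection can likewise leave IRE1 signalling without splicing, perhaps through loss of the ligase RTCB, though findings vary and infected samples need checking. These cells, however, are lysed two hours before any bacteria arrive, so ligation is normal.

I expect a strong spliced band, 26 nucleotides shorter than the unspliced one. Resolve them on 3% agarose and read the increase over vehicle as IRE1 activation.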